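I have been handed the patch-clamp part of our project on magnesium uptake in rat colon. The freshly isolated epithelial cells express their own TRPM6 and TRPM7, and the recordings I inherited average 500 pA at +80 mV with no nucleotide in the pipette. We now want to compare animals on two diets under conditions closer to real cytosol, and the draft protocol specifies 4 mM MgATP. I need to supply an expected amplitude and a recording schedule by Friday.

My first thought was to carry the 500 pA forward, since TRPM6/TRPM7 heteromers are described as insensitive to MgATP. That description comes from overexpression, though. Native TRPM6 gives only about twofold protection, with an IC50 near 3.2 mM in mouse trophoblast stem cells against 1.5 mM without it. A mixture of homomers and heteromers might explain the difference, but that is unsettled.

So I will start with a prediction, using I = I0 / (1 + ([MgATP]/IC50)^h). With I0 at 500 pA, an IC50 of 3.2 mM and h of 1.8, our 4 mM leaves about 40%, or 200 pA. At 5 mM I would keep only about 30%. If TRPM6 is scarce in our isolates, I will have less still.

Is 4 mM the right choice? If we only needed to supply kinases, I would try 1–2 mM with a positive control for signalling. We want to mimic cytosol, which holds roughly 2–7 mM, so I will keep it and accept the smaller signal.

I must also match free Mg2+ between solutions, because it inhibits separately, with an IC50 around 0.6–0.7 mM. Matching will not rescue the current lost to MgATP.

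My parameters come from one mouse cell type and may not hold in rat colon. I will therefore alternate nucleotide-free and 4 mM pipettes in a pilot, reading the fully developed current at around 400 seconds. I will measure at +80 mV, as external divalent cations keep inward current tiny. If the ratio is far from 0.4, I will titrate MgATP and fit my own curve.

To confirm identity, I will look for outward rectification and suppression by high internal Mg2+. Inhibition by MgATP will not mean that the cells have lost TRPM6.

Finally, I will calculate cell numbers from the amplitude and variance at 4 mM. The inherited recordings could overstate our power, because leak and noise take a larger share of a small current. Friday's estimate will be 200 pA, with the schedule provisional until the pilot is done.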